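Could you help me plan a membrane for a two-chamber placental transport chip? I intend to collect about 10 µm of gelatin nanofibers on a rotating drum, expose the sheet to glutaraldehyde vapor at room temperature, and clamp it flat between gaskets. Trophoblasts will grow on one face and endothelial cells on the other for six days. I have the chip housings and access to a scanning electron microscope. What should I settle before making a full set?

Thin gelatin can lose its fibrous structure during vapor crosslinking, as the humidity swells neighboring strands until they join. Settle that first, since a fused sheet would change the barrier between your chambers.

Gelatin spun over a much thicker layer of polyvinylpyrrolidone (PVP) fibers holds its shape and diameter for 60–120 minutes in this vapor. The PVP becomes a film that can carry it into the clamp and dissolve afterward.

In one drum run, prepare unsupported gelatin, gelatin on foil and gelatin on about 175 µm of PVP. Remove them from the drum and treat them flat, in separate matching jars in a hood, over 25% glutaraldehyde for 90 minutes. That gives PVP-backed gelatin over a week in buffered saline. Measure fiber widths and pore areas as spun, crosslinked and washed.

If only the PVP sample stays open, moisture uptake becomes a more plausible explanation. If foil does equally well while bare gelatin fuses, anchoring could suffice.

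If unsupported gelatin stays open and clamps intact, use it. If it fuses or tears, start with PVP: clamp dry without creasing, dissolve the backing, quench and wash before seeding.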